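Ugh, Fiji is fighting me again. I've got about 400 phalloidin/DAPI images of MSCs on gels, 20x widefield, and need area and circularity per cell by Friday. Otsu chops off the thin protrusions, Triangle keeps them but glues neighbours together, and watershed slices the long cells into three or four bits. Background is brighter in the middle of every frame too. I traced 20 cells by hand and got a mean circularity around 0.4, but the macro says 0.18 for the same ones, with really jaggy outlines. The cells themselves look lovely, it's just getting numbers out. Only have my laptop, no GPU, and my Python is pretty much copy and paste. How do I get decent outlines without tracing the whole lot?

Use the nuclei as seeds to split the phalloidin mask, so you get one object per nucleus. Ordinary watershed splits by shape, which is why it slices long cells. I'd do this in CellProfiler, which is free, needs no code or GPU, and should handle 400 images in a few hours.

Fix the bright centre first. Run CorrectIlluminationCalculate across all images for each channel with heavy smoothing, then divide it out with CorrectIlluminationApply. Blur the phalloidin with a Gaussian of about 1 pixel sigma to calm the jagged edges.

Find nuclei with IdentifyPrimaryObjects, measuring a few to set the diameter range. Then run IdentifySecondaryObjects on phalloidin using Propagation and Minimum Cross-Entropy thresholding. If protrusions go missing, lower the threshold correction factor to 0.7 to 0.9. Discard cells touching the border, add MeasureObjectSizeShape and ExportToSpreadsheet, and save outline overlays. FormFactor is your circularity, and area comes in pixels, so multiply by the pixel size squared.

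The 0.18 versus 0.4 is probably mostly perimeter. It's squared in the formula, so an outline 50% longer explains the whole gap, and hand tracing smooths over real detail too. Check that your 20 cells agree on area within roughly 10% and rank similarly for circularity, without chasing 0.4. Export solidity as well, since it cares much less about rough edges.

Tune on about ten images spanning your conditions, then lock the settings and run the lot. Flip through the overlays and drop clumps you couldn't separate by eye, using the same rule for every group.

If you'd rather stay in Fiji, flatten the background, blur, apply Triangle and use MorphoLibJ's Marker-controlled Watershed, with nuclei as markers and Triangle as the mask. And if the splitting still misbehaves the day before your deadline, keep only Triangle objects containing exactly one nucleus and report that you measured isolated cells, checking that this doesn't exclude far more from one condition.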